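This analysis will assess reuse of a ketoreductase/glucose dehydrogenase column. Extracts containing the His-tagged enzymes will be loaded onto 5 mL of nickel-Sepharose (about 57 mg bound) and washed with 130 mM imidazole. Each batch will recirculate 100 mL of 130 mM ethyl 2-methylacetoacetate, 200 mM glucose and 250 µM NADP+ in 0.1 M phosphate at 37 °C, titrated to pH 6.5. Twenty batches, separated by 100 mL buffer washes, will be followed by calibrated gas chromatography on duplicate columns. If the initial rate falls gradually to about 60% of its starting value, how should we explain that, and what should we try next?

Retaining 60% after twenty batches means losing roughly 2.5–3% per batch. GC alone cannot distinguish enzyme that has stopped working from enzyme that has left, so leaching deserves consideration. The column sees about 800 bed volumes, pH 6.5 weakens histidine binding somewhat, and gluconate is a weak nickel chelator.

To explain the whole decline, however, you would need to lose roughly 23 mg of protein, or a comparable fraction of the limiting enzyme. What remains on this resin has already withstood 130 mM imidazole, a much stronger challenge than your imidazole-free reaction buffer. Loading is only about 11 mg/mL, leaving spare sites for rebinding during recirculation, and glucose dehydrogenase is normally multimeric and held by several tags. Provided titration keeps the bed near pH 6.5, leaching should be minor.

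Meanwhile, the enzymes spend many hours at 37 °C in concentrated keto ester and alcohol product. Slow unfolding or subunit dissociation could easily cost a few percent per batch. Cofactor decay should not accumulate, since each batch receives fresh NADP+.

I would attribute the decline mainly to gradual inactivation of the bound enzymes. Next, add each soluble enzyme separately to the reservoir of a spent column to see which restores the rate, then try 25–30 °C or gradual substrate feeding, judged by total product per column. If one enzyme is clearly limiting, load more of it or use a stabler variant. Eluting a spent column should confirm that most protein remains, and I would not prioritise covalent attachment.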